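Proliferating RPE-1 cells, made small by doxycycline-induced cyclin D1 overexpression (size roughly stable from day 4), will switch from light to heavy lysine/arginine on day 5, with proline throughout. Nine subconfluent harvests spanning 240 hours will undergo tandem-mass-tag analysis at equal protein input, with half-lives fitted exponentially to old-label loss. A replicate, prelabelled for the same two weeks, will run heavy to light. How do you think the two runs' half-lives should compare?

A cell experiences almost the same thing in either run. Heavy and light amino acids are used alike, free pools exchange quickly, and proline suppresses arginine conversion. Two weeks of prelabelling leaves negligible original label. With doxycycline maintained and cultures kept subconfluent, the cell stays small and keeps dividing.

Fitting only old-label loss could mislead if protein concentrations were drifting. However, size has stabilised before the switch, so synthesis should balance degradation plus growth. Separating the runs would require a substantial drift in just one, and nothing about the isotope direction should cause that.

Growth itself matters more. At equal protein input, old label is diluted even when nothing is degraded. With a doubling time of roughly 24 hours, a true 100-hour half-life appears as about 19 hours. This affects both runs equally, as does amino acid recycling. By 240 hours, only about 0.1% of the old label remains at most, so early harvests carry the information.

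The two runs should therefore give closely matching half-lives, scattered around the identity line. These will be apparent half-lives, with stable proteins clustering near the doubling time. Obtaining degradation rates requires subtracting each run's measured growth rate from its fitted loss rate.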